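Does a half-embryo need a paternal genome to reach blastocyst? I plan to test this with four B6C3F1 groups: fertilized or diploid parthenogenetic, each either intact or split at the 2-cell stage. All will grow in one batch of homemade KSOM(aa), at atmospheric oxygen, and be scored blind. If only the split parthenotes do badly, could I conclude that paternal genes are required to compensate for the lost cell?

Best answer: Your claim would rest on a doubly manipulated group in a single environment. When two treatments are tolerated separately but not together, that shows an interaction under those conditions. It doesn't show that the limit would persist elsewhere, because the environment may be part of the interaction.

Your environment is KSOM(aa), and three thriving groups can't certify it for the fourth. You risk declaring an absolute genetic requirement for something these embryos can do in another medium.

Indeed, split mouse parthenotes can largely fail in homemade KSOM(aa) that supports intact parthenotes and split fertilized embryos, yet form twin blastocysts in commercial single-step human IVF media. The evidence is from one laboratory, and why the medium matters is unknown.

Start with SAGE 1-Step, and pilot it beside your KSOM(aa) with about 25 split parthenotes each from shared activations. Keep your other groups, and report pairs giving two, one or no blastocysts in each medium. Good development in either would rule out a strict requirement. Size the full experiment from those split parthenotes' own yields.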